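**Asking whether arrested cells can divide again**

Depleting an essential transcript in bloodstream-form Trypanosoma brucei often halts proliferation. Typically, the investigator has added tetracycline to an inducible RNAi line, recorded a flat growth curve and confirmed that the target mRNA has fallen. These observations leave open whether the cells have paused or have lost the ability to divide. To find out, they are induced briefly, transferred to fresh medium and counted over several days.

Routine induction uses a large excess of tetracycline, whose residue could keep cells arrested after transfer. Use the minimum effective dose of doxycycline instead. In tetracycline-free medium, test roughly threefold steps below and above 300 pg/ml, and select the lowest concentration that consistently reproduces full arrest. Although doxycycline binds the repressor more tightly, washing removes enough at this level to permit recovery. Tetracycline requires about 2 ng/ml and is reported, on limited evidence, to be less reproducible. Because these values derive from one VSG RNAi line, titrate every new clone.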